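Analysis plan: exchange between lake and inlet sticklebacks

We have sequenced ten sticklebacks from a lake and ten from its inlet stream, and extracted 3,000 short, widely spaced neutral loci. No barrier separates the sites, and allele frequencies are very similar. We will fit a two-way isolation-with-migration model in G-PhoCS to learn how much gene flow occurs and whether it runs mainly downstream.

We will compare at least three independently seeded chains before interpreting any asymmetry. Fish this similar may exchange over one effective migrant per generation, and in that range even well-mixed chains can favour opposite directions, probably because near-panmixia leaves little directional information.

Each chain will be converted separately: Nm = M × θ / 4, using the mutation-scaled migration rate and the recipient's mutation-scaled size. If either direction exceeds roughly 1, both estimates will be flagged, and our default conclusion will be "high gene flow, precise magnitude and direction unresolved".

A downstream bias will then be claimed only if chains agree and simulations support it. These will match our population sizes, divergence time and sampling, with one-way and symmetric migration at Nm of 0.01, 0.1, 1, 2 and 10. Replicate fits under our settings must recover true directions without inventing asymmetry.

We will tabulate every chain, leave discordant ones unpooled, and corroborate high exchange with FST. Concordant estimates below about 1 both ways will be reported with directions and credible intervals.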